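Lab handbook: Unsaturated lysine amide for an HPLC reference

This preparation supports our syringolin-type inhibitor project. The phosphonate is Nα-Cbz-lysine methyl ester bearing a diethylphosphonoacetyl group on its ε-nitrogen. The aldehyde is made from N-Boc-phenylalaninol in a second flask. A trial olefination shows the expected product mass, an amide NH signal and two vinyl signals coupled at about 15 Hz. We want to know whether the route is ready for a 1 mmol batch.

These signals arise when a phosphonate anion attacks an aldehyde and eliminates phosphate, leaving an unsaturated amide. Protons across an E double bond couple at about 15 Hz, so the trial indicates the intended product.

This chemistry becomes difficult when both partners belong to one chain that must close to a 12-membered lactam. Such precursors benefit from a temporary 2,4-dimethoxybenzyl group on the lysine ε-nitrogen, whereas the same group beside the aldehyde can prevent closure. Here the aldehyde is a separate molecule. No ring forms and no chain needs folding, so proceed with an ordinary olefination.

1. Oxidize N-Boc-phenylalaninol with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for about 90 minutes. Check by TLC that the alcohol is consumed, since any remainder reduces the available aldehyde.
2. Wash with thiosulfate and bicarbonate to remove oxidant and acid. Dry and concentrate without strong heating. Use the aldehyde promptly, because protected α-amino aldehydes can racemize on standing or on silica.
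3. Stir the phosphonate (1 mmol) with Zn(OTf)₂ (2.2 mmol), TMEDA (1.2 mmol) and triethylamine (4 mmol) in dry THF. Zinc coordination lets this mild base deprotonate it.
4. Add a slight excess of aldehyde at an ordinary concentration, around 0.1 M. High dilution would only slow the meeting of two separate molecules, and prolonged addition is unnecessary.
5. Stir at room temperature, overnight if needed. Follow the phosphonate by LC-MS, since it is the limiting reagent.
6. Quench with aqueous ammonium chloride and extract with ethyl acetate. Wash, dry and chromatograph to remove salts and leftover aldehyde.
7. Confirm the mass and vinyl coupling on the purified material. Inspect the NMR spectrum and HPLC trace for a second diastereomer, since mass alone cannot reveal one.

If those checks pass, record the purity and release the batch as the reference.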